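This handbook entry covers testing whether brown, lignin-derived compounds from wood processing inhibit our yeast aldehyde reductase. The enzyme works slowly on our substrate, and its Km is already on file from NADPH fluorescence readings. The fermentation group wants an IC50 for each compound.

1. Compare inhibited fluorescence slopes with enzyme-free blanks, because a sound Km cannot validate inhibition measurements. With quenching compounds, blanks may fall faster, producing negative rates.
2. Abandon fluorescence unless reactions clearly fall faster. Recalibrating NADPH cannot reverse a sign.
3. Stop timed reactions with cold acetonitrile while they remain linear, so that product reflects rate.
4. Quantify product by chromatography and mass spectrometry, using internal and authentic standards, because product has almost no background.
5. Fit percentage of solvent control against concentration, since the 50% point is the IC50.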